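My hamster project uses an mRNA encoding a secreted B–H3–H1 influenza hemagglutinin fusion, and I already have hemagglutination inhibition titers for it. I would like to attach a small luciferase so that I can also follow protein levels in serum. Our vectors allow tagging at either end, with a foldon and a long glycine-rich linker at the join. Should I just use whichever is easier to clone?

Put the luciferase at the C-terminus, leaving B hemagglutinin as the first domain after the signal peptide. Choosing by cloning convenience risks changing the response you want to follow, since an extra domain in front can cut inhibition titers against B and sometimes the adjacent H3. Your foldons and long linkers can stay, but they do not make the two ends equivalent. I am extrapolating from limited mouse work with antigens, so confirm full-length secretion and compare all three titers in hamsters given tagged or untagged vaccine at the same time.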